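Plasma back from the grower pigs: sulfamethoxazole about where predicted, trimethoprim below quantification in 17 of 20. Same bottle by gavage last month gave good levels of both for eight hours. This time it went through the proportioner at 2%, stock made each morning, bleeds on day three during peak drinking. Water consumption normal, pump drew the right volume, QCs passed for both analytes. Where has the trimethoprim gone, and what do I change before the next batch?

It is most likely at the bottom of your stock tank or in the lines. At 2%, the stock is 50 times drinking strength, so a typical 50 mg/L of trimethoprim needs 2.5 g/L, against a water solubility of about 0.4 g/L. Dilution weakens the product's co-solvents, and the alkaline stock keeps sulfamethoxazole dissolved while trimethoprim drops out. Gavage bypassed that step.

The other candidate is that it arrived but stayed below your quantification limit. Trimethoprim has a short half-life and distributes widely in pigs, so sipping gives much lower peaks than a bolus. Model your gavage data as a day's drinking to check.

To separate them, make the usual stock in a clear jar with farm water and leave it at shed temperature for 24 hours, looking for haze or crystals. Even fresh, uniform-looking stock can deliver little trimethoprim, so assay both drugs in filtered stock and nipple water at 0, 4 and 24 hours regardless. A trimethoprim to sulfamethoxazole ratio below the bottle's shows loss before the pig.

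For the next batch, I'd dilute straight to drinking strength in a header tank, or use a 10% proportioner if assays show that both drugs get through. Clean out any sediment and flush the lines first. Don't acidify, which can precipitate the sulfamethoxazole, or rely on stirring or an organic diluent. Confirm both drugs at the furthest nipple before bleeding, and calculate each dose from its own measured concentration and water intake.

If the water assays correctly, lower your quantification limit, or dose by gavage twice daily if you need assured exposure.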